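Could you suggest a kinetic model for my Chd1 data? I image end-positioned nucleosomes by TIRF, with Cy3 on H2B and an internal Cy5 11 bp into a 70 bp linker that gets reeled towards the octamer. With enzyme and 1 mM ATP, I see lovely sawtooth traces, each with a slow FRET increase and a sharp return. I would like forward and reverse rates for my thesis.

A sawtooth can appear without successful sliding, because an incoming dye may catch at the core and let the DNA slip back. Before fitting, compare your exact construct with matched unlabelled and exit-labelled nucleosomes on a native sliding gel. Divide product signal by total nucleosome signal. If yours lags, do not call the returns reverse translocation. Then image Chd1 without ATP and with a non-hydrolysable analogue. Binding alone can yield teeth about half as tall that reset equally often, so assign only the surplus to hydrolysis. Experience varies between labs, so check before assuming either effect.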